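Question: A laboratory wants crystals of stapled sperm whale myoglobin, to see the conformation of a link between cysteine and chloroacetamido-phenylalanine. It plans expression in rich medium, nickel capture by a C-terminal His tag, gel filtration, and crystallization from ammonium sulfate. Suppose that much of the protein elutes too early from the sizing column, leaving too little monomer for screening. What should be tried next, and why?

Model answer: The protein is being isolated while it may still be capable of cross-linking. Any chain built to close on itself may instead couple to another, so the conditions of isolation can help determine how much single-chain product survives.

The early material is probably dimer and oligomer. With this electrophile, His-tagged, nickel-purified myoglobin can form both even at a good staple site, for reasons that remain unknown. Redesigning could needlessly sacrifice the very link that the laboratory wants to see.

The next attempt should use the same site without the tag. A TAA stop before the tag is preferable to protease cleavage, which may come after the chains have joined. Purify by cation exchange in 20 mM potassium phosphate at pH 6.0, with a gradient from 10 to 500 mM NaCl, watching for truncated products. Concentrate, incubate overnight near pH 8.5 to encourage closure, and reassess the monomer yield. For crystals, finish on Superdex 75 in 50 mM potassium phosphate, pH 7.0.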